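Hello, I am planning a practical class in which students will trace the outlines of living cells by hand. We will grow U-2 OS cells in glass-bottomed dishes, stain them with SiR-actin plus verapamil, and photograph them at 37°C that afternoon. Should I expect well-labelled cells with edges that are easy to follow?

Yes. It is reasonable to pause whenever a dye binds the living framework whose shape you want, because it may change that shape in every dish. In HeLa cells, your mixture can produce blebs within an hour, and SiR-actin alone can do so at 100 nM over six hours, probably by stabilising filaments.

However, that response depends on the cell type, and you are using U-2 OS. These cells do not bleb with SiR-actin, and they need verapamil to stain efficiently. Dye does accumulate along their fibres, so expect those to look prominent, but your students are only tracing edges. Keep both ingredients, stain as you planned, and have the class trace directly from the photographs.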